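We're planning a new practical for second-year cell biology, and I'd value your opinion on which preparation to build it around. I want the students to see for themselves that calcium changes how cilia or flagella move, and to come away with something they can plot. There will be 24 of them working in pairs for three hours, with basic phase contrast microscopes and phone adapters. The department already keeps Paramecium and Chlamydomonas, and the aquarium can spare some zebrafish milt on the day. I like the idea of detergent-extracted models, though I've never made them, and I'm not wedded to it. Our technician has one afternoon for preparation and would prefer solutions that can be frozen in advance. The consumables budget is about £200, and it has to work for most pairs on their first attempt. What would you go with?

I'd use intact Paramecium and have students time backward swimming. Potassium depolarises the cells, calcium enters the cilia, and the beat reverses. It's obvious at low magnification and should fit well within your budget.

Have the technician wash a well-fed culture into 1 mM KCl, 1 mM calcium chloride and 5 mM HEPES or Tris at pH 7.2, allowing at least 30 minutes to adapt. Make test solutions in the same buffer with 1, 10, 20, 30 and 40 mM KCl. To show that calcium is responsible, make 30 mM KCl with 2 mM EGTA, and a rescue version with an extra 2 mM calcium. Readjust the pH of both, because calcium binding to EGTA releases acid. All the solutions freeze well.

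Students transfer a few cells in about 2 µl into a 100 µl drop, without a coverslip, and film through the 4× objective. Five cells per condition gives each pair a plot of reversal duration against potassium. Expect seconds to tens of seconds, with reversal largely lost in EGTA and restored by calcium. Keep EGTA exposures brief, as the cells deteriorate.

Allow 30 minutes for practice, 90 for measurements and the rest for briefing and pooling data. Catching cells is the slow part, so supply a dense suspension and have students start filming before the transfer. Run the series once beforehand to suit the concentrations to your strain, and keep those videos for any pair that struggles.

Extracted Paramecium models show calcium acting directly on the cilia, reversing above roughly 1 µM, but extraction takes practice, so I'd save them for a demonstration. Chlamydomonas phototaxis with and without calcium is useful if handling single cells proves too fiddly, though the link to beating is less direct. I'd skip zebrafish sperm, which swim for only about a minute.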